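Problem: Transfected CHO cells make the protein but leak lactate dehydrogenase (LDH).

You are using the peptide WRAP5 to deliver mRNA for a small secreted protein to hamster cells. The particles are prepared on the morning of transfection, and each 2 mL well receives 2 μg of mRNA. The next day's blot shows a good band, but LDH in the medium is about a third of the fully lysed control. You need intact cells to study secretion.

Most people would first remake the particles and get them onto the cells even faster. That is unlikely to help, because freshly mixed particles can be the harsher ones. WRAP5:mRNA particles kept assembled at 4 °C for one to three months can cause very little leakage and still express well. Excess free peptide probably does the damage, and it may slowly join the particles or stick to the tube, although neither explanation has been tested.

1. Try 1 μg per well. If that gives enough protein without leakage, stop there. Otherwise, prepare particles about a month ahead, since the shortest useful wait is unknown.
2. Calculate nanomoles of peptide as 3 × micrograms of mRNA × charge ratio ÷ positive charges per peptide. WRAP5 has five charges, so 2 μg at ratio 5 needs 6 nmol.
3. Bring each component to the same volume in 5% glucose. Pipette the mRNA into the peptide, wait 30 minutes and sonicate for five minutes.
4. Refrigerate the mixture at 4 °C. This is the essential change. Set aside unmixed peptide and frozen mRNA to make a fresh control on the day.
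5. Before use, confirm by dynamic light scattering that diameters are 50–90 nm and polydispersity is around 0.4 or below. Sonicate a heterogeneous batch for another five minutes.
6. Apply stored and fresh particles to one plate for four hours without serum, which would nearly abolish expression. Then add serum to 10%.
7. At 24 hours, measure LDH and collect samples for a single blot. Percent toxicity is 100 × (treated − untreated) ÷ (fully lysed − untreated).

Switch to stored particles if toxicity falls, ideally well below 20%, and protein output is adequate. If both signals vanish, suspect lost material. The evidence is limited to WRAP5 with a short reporter in HeLa cells, so your own comparison must decide for CHO cells. Do not apply this fix to lipid particles.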